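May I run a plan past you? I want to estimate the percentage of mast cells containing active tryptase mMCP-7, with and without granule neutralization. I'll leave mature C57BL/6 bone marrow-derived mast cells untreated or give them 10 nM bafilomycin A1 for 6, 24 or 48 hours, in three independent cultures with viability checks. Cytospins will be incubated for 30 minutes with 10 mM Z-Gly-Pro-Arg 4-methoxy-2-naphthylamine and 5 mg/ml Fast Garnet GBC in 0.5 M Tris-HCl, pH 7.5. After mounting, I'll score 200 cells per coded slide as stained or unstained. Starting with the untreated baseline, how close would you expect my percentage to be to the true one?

The stain works when a protease cuts after the arginine, releasing methoxynaphthylamine, which couples with Fast Garnet to leave a coloured deposit. So it reports trypsin-like activity, and both mast cell tryptases, mMCP-6 and mMCP-7, can cleave that substrate. Which would your cells contain? C57BL/6 mice carry a splice-site mutation in the mMCP-7 gene and make essentially none of the protein, whereas their mature cultured mast cells store plenty of mMCP-6.

That means your percentage will be nowhere near the true one. I'd expect most untreated cells to stain, while the true mMCP-7 figure is essentially zero. Any fading with bafilomycin would mainly reflect loss of active mMCP-6, and coded slides won't fix that.

If your interest is how granule pH affects tryptase, keep the plan and call the readout tryptase activity, chiefly mMCP-6. If you need mMCP-7 itself, switch to a strain that expresses it, such as BALB/c, and use a specific antibody together with an activity-based probe on blots. Even in that strain, this stain alone can't separate the two enzymes.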